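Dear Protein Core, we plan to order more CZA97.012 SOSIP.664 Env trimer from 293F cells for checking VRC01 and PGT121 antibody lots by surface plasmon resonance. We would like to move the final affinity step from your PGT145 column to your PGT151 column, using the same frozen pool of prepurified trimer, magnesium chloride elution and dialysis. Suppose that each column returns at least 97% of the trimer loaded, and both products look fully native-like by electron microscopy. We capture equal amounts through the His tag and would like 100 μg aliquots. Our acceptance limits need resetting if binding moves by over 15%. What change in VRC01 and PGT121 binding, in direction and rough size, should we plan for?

It helps to start with why the choice of affinity column can matter. An antibody column selects the molecules it binds well and lets the others go. PGT145 recognises the trimer apex, whereas PGT151 recognises the interface between gp120 and gp41. Because Env molecules vary in their glycans and conformation, the two columns can select different populations from a mixture. Those populations could look identical by electron microscopy, so the images alone would not settle your question.

For selection to change the product, however, something must be left behind. You are loading the same prepurified pool and recovering at least 97% from either column. Each product therefore lacks at most three molecules in every hundred. Even if the losses fell entirely on binders or entirely on nonbinders, binding per unit of trimer would move by only about 3%, provided most molecules bind. Reaching 15% would require a small minority to supply much of the signal, which is unlikely for VRC01 or PGT121 on native-like trimer.

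Next, consider whether the column could alter the molecules themselves. Magnesium chloride is a strong eluent, but both products receive it and the same dialysis. PGT151 holds the trimer in an asymmetric shape while bound, but that shape should relax after release, and binding does not change the glycans. Trace antibody leaching from a properly coupled column would occupy too few trimers to matter. Finally, capturing equal amounts through the His tag removes small concentration differences and does not depend on either purification epitope.

Plan for essentially no change in either VRC01 or PGT121 binding, with any difference within a few percent plus your usual assay scatter, and in no predictable direction. Given those recoveries, I am confident the switch will stay well inside 15%. Order the PGT151-purified trimer in 100 μg aliquots and keep your current acceptance limits.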